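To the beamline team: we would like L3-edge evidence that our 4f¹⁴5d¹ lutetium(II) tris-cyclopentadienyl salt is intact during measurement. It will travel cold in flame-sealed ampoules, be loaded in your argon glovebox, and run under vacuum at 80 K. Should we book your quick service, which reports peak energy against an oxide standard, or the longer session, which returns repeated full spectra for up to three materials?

Thank you for the details. Air exposure on the way is what most users fear, and your ampoules and glovebox loading reduce that risk without eliminating it.

What catches my attention is that the quick service reduces identity to one number. Closely related species with overlapping signals merge under such a test. Antibody laboratories see this when inactive heavy-chain dimers run with correct Fab fragments on a gel, and a mixture is reported as one protein.

Your related species are the two lutetium states. Their broad peaks lie only about 2 eV apart, compared with 7–8 eV for lanthanides that gain a 4f electron. An intact sample could therefore be dismissed as oxidized, while a partly oxidized one would show no separate peak to warn you.

Please book the longer session, and send the trivalent precursor and a 1:1 mixture along with your salt. We will measure all three in an unfocused beam with a simultaneous foil, then calculate second derivatives using one grid and smoothing setting. The precursor has an additional minimum about 2–3 eV below its peak, which is fainter in the mixture and lost on reduction. Provided both references show it at comparable noise, its absence from your first and last scans will support reporting the salt as predominantly divalent throughout the measurement.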